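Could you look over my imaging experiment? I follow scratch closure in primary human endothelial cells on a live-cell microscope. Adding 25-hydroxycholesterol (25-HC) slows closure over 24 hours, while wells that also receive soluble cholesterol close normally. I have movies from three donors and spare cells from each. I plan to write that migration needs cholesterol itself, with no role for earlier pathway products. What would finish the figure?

The figure needs gene expression from the rescued wells. Your conclusion assumes that synthesis stayed repressed there, but cholesterol given with 25-HC can switch SREBP-2 targets back on, potentially restoring the earlier products too.

For each donor, prepare scratched wells with vehicle, 25-HC, cholesterol alone and the combination. Extract RNA while the gaps are closing, and run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Subtract the reference gene's Ct from each target's Ct to get ΔCt, calculate 2^(−ΔCt), and divide by the same donor's vehicle value.

If expression remains low in the combination wells, cholesterol probably bypasses the block. If it rebounds, your movies cannot separate cholesterol supply from restarted synthesis or neutralised 25-HC. In that case, write that cholesterol counteracted 25-HC, and test the pathway separately by titrating atorvastatin around 5 µM, with and without 250 µM mevalonate, while watching viability.

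The rebound is unexplained and may vary with cell type and formulation, so use exactly the cholesterol preparation you filmed.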